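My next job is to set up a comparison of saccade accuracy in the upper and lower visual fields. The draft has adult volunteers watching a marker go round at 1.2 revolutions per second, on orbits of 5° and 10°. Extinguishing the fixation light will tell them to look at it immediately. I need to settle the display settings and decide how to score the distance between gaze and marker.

Each endpoint comes from a brief movement planned while the marker is still travelling, and it carries both an amplitude error and a direction error. With circular motion, amplitude shrinks as speed rises, long before attention loses the target. My outer marker would move at about 75°/s, so I'd expect to lose around a third of the amplitude. A single distance score would blend that loss with the field difference I want.

Linear speed appears to be what matters, making 20°/s my best starting ceiling. From f = v/(2πR), I get 0.64 rev/s at 5° and 0.32 rev/s at 10°. I'll pilot nearby speeds on both orbits, pairing them by linear speed and then by revolution rate. Acceptable, matching gains (amplitude/radius) at equal linear speed will justify one ceiling; failing that, each orbit gets its own.

Stationary markers in both fields will be shuffled in as personal baselines. I'll switch the marker off as the eye starts moving and keep the short saccades. Since the ceiling doesn't protect direction, I'll replace the distance score with separate gain and angular error scores.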